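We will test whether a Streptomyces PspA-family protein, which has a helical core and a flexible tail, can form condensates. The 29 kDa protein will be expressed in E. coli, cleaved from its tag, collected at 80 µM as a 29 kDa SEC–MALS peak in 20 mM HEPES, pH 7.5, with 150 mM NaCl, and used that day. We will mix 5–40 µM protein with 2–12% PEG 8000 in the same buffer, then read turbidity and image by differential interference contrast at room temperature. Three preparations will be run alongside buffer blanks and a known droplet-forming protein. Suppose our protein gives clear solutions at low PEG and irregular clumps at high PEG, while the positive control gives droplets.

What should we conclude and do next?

The droplets from the positive control show that the mixing and imaging work, and three preparations make a bad batch unlikely. Interference from the tag or aggregates carried in from purification also seem poor explanations, since the protein was cleaved, collected as a monomer and used that day. Loss to tube walls could thin the most dilute samples, but would hardly hide droplets at 40 µM.

The harder question is what the monomer becomes after leaving the column. PspA-family proteins tend to polymerize through their helical cores into rings and rods, and a 29 kDa peak describes the protein only as it elutes. Assemblies tens of nanometers across could leave a solution looking clear and escape DIC entirely. More PEG could then bundle them into irregular clumps. Misfolded precipitate, or small condensates that harden before they fuse, would look much the same. I think ordered assembly is a serious possibility, though these readouts cannot establish it.

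That ambiguity matters for the next experiment. A wider salt and PEG screen might help if the clumps are arrested condensates, but could simply produce more clumps if the protein is polymerizing. Deleting the tail would be equally hard to interpret before knowing what the intact protein makes.

The supportable conclusion is that the purified monomer formed no visible liquid droplets under these conditions, which leaves its behavior in cells or on membranes open. Next, examine 40 µM samples with no, low and high PEG by negative-stain electron microscopy, alongside matching blanks because PEG can disturb staining. Also pellet the clumps, resuspend them in PEG-free buffer, spin again and compare the fractions by SDS–PAGE. Rings or rods would redirect the work toward polymerization, amorphous material that redissolves would justify a wider condensate screen, and amorphous material that stays insoluble would favor aggregation.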